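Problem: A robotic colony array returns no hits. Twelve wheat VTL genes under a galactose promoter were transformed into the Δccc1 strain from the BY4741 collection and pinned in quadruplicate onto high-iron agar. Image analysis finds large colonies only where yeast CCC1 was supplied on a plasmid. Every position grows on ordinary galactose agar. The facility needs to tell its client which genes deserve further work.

Possible cause: The host may be masking activity across the whole array. Some plant VTLs give no rescue in BY4741 although they improve iron tolerance in DY150, which derives from W303. Twelve negatives in one strain could thus have one shared explanation. The CCC1 positions show only that the native transporter is detectable.

Remedy: Keep all twelve genes and rebuild the array in DY150 Δccc1, even if that means waiting for another laboratory to send it. Deleting CCC1 in a different W303 strain is a fallback that requires validation.

Include the parent with empty vector, the mutant with empty vector, and the mutant with Arabidopsis VIT1, all in the new background. Pin onto synthetic galactose agar without uracil, containing either no added iron or 5 mM FeSO4. Adjust the dose if the controls separate poorly. Call hits against the empty-vector mutant, without demanding wild-type colony size.

Support for this host preference covers very few proteins, so pin the old array alongside to see whether it matters here. Tell the client that the first screen is inconclusive because of its background. Reserve milder iron doses, expression checks and localisation for genes that also fail in DY150.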